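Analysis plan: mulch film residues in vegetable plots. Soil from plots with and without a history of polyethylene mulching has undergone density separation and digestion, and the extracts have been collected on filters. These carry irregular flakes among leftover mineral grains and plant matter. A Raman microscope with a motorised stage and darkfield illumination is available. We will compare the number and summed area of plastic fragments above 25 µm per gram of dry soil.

The usual approach, clustering a fast Raman map and counting polymer pixels, tends to read low because faint spectra, particularly along edges, receive no assignment. Around half the fragments and two thirds of the area may be lost. We will therefore measure geometry optically and use spectra for identification.

Filters will be clamped flat and imaged in darkfield at a resolution giving the smallest target over 50 pixels of area. Where grains and flakes touch, a smaller portion of extract will be deposited.

Lightly blurred images will be thresholded at the Gaussian-weighted local mean minus a constant. Two passes, initially using 49-pixel and 9-pixel windows, will detect large and small objects respectively.

Since every total depends on these outlines, several manually annotated images will serve as references. Windows, constants and the boundary between size classes will be chosen to minimise mean relative error in count, total area and summed Feret diameters. False positives and omissions will be recorded separately, as they can offset each other. We recognise that skilled annotators also disagree appreciably.

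Each object will receive one central acquisition of about 20 s, followed by library matching. For bent or hollow shapes, the target will be shifted well into the material. A subset will be sampled at several positions to test whether one is representative. Mixed or low-contrast objects may require careful mapping.

The outcomes will be the count and summed optical area of confirmed plastics, divided by the dry soil mass represented. On particle-rich filters, n objects will be drawn randomly from the N detected, and totals multiplied by N/n.

Reports on mapping losses are inconsistent, so we will also map one field rapidly and register it to its photograph. After merging split regions and acquiring longer spectra from unassigned objects, we will report mapped area over confirmed optical area as local recovery. No general correction factor will be applied.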